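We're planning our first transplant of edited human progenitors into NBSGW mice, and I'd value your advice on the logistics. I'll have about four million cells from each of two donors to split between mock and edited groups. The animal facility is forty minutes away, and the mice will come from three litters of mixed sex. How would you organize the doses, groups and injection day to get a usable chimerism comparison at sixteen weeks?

Assuming CD34+ cells, I'd use five mice per arm per donor, 20 total, at 300,000 viable cells each. That leaves 25% for losses and QC, and should reveal large differences. For cord blood, 100,000 is usually enough.

- Balance sex and litter across arms, since females engraft better, and mix treatments within cages.
- Inject unirradiated mice at six to eight weeks by tail vein, in 150 to 200 µL, about 24 hours after editing.
- Transport cells cool in PBS with 0.5% albumin, recount on arrival, and alternate coded groups. One donor per day keeps waiting short.
- Retain cells to measure input editing.

Bleed at eight and twelve weeks, then measure marrow chimerism, lineages and editing at sixteen, comparing within donors. If yield disappoints, reduce both arms' doses equally.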